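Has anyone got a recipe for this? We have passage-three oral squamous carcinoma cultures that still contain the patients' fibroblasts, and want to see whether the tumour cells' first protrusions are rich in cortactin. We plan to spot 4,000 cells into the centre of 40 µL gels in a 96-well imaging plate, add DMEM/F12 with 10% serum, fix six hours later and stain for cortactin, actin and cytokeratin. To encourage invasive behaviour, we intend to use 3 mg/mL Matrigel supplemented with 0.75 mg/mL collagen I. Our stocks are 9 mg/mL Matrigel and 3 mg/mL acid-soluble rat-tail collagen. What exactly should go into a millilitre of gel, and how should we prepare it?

The dilutions come first. A millilitre needs 333 µL of Matrigel and 250 µL of collagen. The collagen needs about 28 µL of 10× PBS and, if supplied in 20 mM acetic acid, roughly 6 µL of 1 M NaOH, leaving 383 µL for medium.

Could fibroblasts spoil the readout? Cytokeratin should distinguish them, and six hours allows little overgrowth or wholesale contraction. But where will the spotted cells end up? Both components are dilute, so I expect a soft gel that sets slowly. The layer is only about a millimetre deep, and cells, especially clumps, can sink that far within minutes. Those reaching the plate would spread and make cortactin-rich lamellipodia. They would also be the easiest to image, so I could mistake ordinary surface spreading for invasion. That seems a substantial risk, which a set underlayer should largely remove.

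Next comes fixation. Formaldehyde alone can loosen Matrigel, letting cells wash away, but the collagen network should provide support, so I would keep ordinary warm fixation and gentle washes.

My recipe, mixed on ice with chilled tips, is therefore 250 µL collagen, 28 µL 10× PBS and about 6 µL 1 M NaOH, followed by 383 µL DMEM/F12 and finally 333 µL Matrigel. Adjust the alkali to your stock so that the pH is 7.2 to 7.4 before the Matrigel goes in.

Spread 15 µL of this across each well and let it set for 30 minutes at 37°C. Add the remaining 25 µL, spot the cells into it in about 1 µL without piercing the base, and warm immediately. Allow 30 to 45 minutes for setting before adding warm medium. When imaging, use an objective with enough working distance and score only cytokeratin-positive cells that z-stacks show to be clear of the plate.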